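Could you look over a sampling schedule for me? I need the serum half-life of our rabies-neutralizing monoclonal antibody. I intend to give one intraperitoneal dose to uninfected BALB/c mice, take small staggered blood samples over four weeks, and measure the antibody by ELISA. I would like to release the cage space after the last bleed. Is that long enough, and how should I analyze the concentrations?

Most people would begin by plotting log concentration against time and fitting a line to the terminal phase, and that is right for your experiment.

Four weeks would be too short if you were asking whether the dose saves infected mice. One injection can merely defer fatal disease with some lyssaviruses. Experience is mixed across labs, so you would check that by watching each treated group for roughly 100 days. Your mice are uninfected, which leaves nothing to relapse, and your schedule only has to capture the antibody's decline.

Take a baseline sample, then sample at about six hours and on days 1, 3, 7, 14, 21 and 28, rotating mice to stay within blood volume limits. Prepare the ELISA standards in matching dilutions of mouse serum. Fit the natural log of concentration against time, using at least three quantifiable points after absorption and distribution are complete. If the slope is −k, the half-life is 0.693/k. Aim for the fitted points to span two half-lives or more.

Go ahead with the four-week schedule and release the cages afterwards.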